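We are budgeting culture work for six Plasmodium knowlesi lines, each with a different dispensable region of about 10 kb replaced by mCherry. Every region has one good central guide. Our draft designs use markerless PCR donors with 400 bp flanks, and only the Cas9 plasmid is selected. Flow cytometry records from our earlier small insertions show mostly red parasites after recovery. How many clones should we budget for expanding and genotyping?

Most people would reuse the insertion frequency, but these arms sit 5 kb from the cut. Without canonical end joining, survivors are mainly donor-repaired parasites, R, or rare uncut ones, U. The edited fraction is therefore p ≈ R/(R + U), which can stay substantial as distance reduces R. Longer arms recover much of the loss: expect roughly one-seventh at 400 bp and half at 800 bp.

Requiring (1 − p)^n ≤ 0.05 for missing every positive gives twenty or five clones per line. Choose 800 bp before adding guides, and budget about sixty clones, including spares. Evidence is limited, so measure each p before cloning.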